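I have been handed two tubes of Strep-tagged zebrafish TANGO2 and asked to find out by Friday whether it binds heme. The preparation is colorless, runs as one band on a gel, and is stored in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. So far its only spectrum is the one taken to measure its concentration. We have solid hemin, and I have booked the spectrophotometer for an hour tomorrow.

That booking is too short. With ferric hemin, a protein of this family can take over four hours to show a Soret peak, so I could mistake a binder for a nonbinder. Reductant can bring the peak forward and enlarge it. I need the whole day.

I'll mix 10 µM protein with 10 µM hemin, freshly dissolved in DMSO, with and without 5 mM fresh dithiothreitol (DTT). Each condition gets hemin-only and protein-only controls of the same age, because DTT in air can alter heme. Everything stays dark at 20 °C. I'll scan 300–600 nm immediately, at 30 minutes, and hourly through six hours. After buffer correction, I'll subtract both controls and watch for growth near 412 nm.

Only then will I titrate 0–30 µM hemin in separate tubes, using the better condition and its plateau time. A positive needs checking against a nonbinding protein and by an independent method.

The timing evidence rests mainly on one bacterial homolog, so my own time course must tell me how the zebrafish protein behaves.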